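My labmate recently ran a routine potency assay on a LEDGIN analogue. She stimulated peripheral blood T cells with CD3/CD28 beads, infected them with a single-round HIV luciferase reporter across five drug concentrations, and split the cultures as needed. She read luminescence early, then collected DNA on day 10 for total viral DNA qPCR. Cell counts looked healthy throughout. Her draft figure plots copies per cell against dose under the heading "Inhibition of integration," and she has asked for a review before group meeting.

Letting unintegrated DNA fade before counting is the usual approach, but it also gives the cell population time to change. Primary T cells expressing the reporter appear to be outgrown, while those with silent proviruses persist. A LEDGIN can both reduce integration and silence what does integrate, so the vehicle control loses copies that treated cultures retain. A week can be enough to flatten or invert the curve.

Healthy cell counts do not exclude this. Reassaying her day 10 DNA with an integration-specific method would not help either, because the missing proviruses are no longer in the sample. She needs a new run with an earlier harvest.

1. She should include vehicle, the analogue series and raltegravir at matched multiples of each drug's IC50. Raltegravir is the reference for reduced integration alone, though high doses can also leave stable, poorly expressed proviruses.
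2. Around day 3, she should measure integrated copies per cell by nested Alu-LTR qPCR against a single-copy gene, and protein-normalized luciferase from the same harvest.
3. Around day 7, she should repeat the Alu-LTR measurement on those cultures.
4. Writing I(d,t) for copies at dose d and day t, she should fit potency to I(d,3)/I(0,3). Vehicle-normalized day 3 luciferase divided by that ratio estimates relative expression per provirus.
5. She should compute R(d) = I(d,7)/I(d,3) and plot R(d)/R(0), which is the inflation of residual integration caused by waiting.

If this factor grows with dose, her late measurements describe surviving proviruses. Late DNA that falls with raltegravir but stays level or rises with the analogue would also favor selection over leftover unintegrated DNA. If retention is similar across doses, late sampling is acceptable.

Outgrowth has not been shown directly, and the evidence covers few donors. Sampling on either side of day 3 would help her check for earlier selection. For now, her figure should be labeled "Viral DNA remaining on day 10."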